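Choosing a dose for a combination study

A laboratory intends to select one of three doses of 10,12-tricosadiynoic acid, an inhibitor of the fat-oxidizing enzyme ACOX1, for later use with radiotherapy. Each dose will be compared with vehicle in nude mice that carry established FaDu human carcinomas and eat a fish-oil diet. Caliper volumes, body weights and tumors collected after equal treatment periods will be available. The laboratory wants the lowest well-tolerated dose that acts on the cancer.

A ranking based on volume could reject an active dose, or prompt needless escalation. In established FaDu tumors in nude mice fed fish oil, this inhibitor decreases the non-necrotic cancer cells seen in sections without a detectable change in caliper size. One possible reason is that fluid and dead tissue occupy the space of the lost cells. Dose selection therefore needs a cell count for every tumor as well as a volume.

Fix the tumors in 4% paraformaldehyde, embed them in paraffin and section at 5 µm. Tumors on this diet are wet and tear readily, so keep a record of damage in each dose group. Dewax the slides, block endogenous peroxidase and retrieve antigens by heating in 10 mM citrate at pH 6.0.

Label the carcinoma cells with an antibody to pan-keratin (Dako M3515, 1:50), followed by a peroxidase-linked secondary antibody and fluorescent tyramide. Counterstain nuclei with Hoechst 33342 at 1:1000, and scan each complete section at 20×.

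Scoring deserves the most care. Code the slides so that the analyst cannot tell the dose. In the image analysis program QuPath, exclude necrotic regions and count the keratin-positive cells that remain, applying the same rules throughout. Compare each dose with vehicle, treating the mouse as the experimental unit. If the groups with the fewest cells also have the most tears, cut fresh sections before crediting the drug. Confirm a difference that persists in intact tissue at several depths.

Section counts have not been established as an accurate measure of whole-tumor burden, so a percentage fall should not be quoted as the percentage of cancer killed. Tabulate counts, volumes and tolerability together. Take forward the lowest well-tolerated dose that consistently reduces non-necrotic cancer cells in intact sections, even if its growth curve matches that of vehicle.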